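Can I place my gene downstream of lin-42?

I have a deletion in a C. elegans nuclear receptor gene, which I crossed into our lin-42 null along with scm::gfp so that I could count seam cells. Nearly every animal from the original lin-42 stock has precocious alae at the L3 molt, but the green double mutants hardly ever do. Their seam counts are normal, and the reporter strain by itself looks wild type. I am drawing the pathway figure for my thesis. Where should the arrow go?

Most people would compare the double mutant with the original stock and call the deletion a suppressor. However, you added two things, and scm::gfp alone can remove nearly all precocious alae from a lin-42 null. Your checks would miss that. Wild-type worms have no early alae to lose, and suppressed mutants still have 16 seam cells per side.

Do the following before drawing anything.

1. Recover the double mutant without the reporter, and the lin-42 single mutant with it. You now have both genotypes, marked and unmarked.
2. Hatch all four strains onto food at low density, because starvation also suppresses lin-42 phenotypes. Expect about three quarters of the nulls to arrest young, and plate over four times what you need.
3. Follow individuals through their molts to confirm that vulval invagination identifies the L3 molt in each strain.
4. Score the strains side by side under DIC, calling alae absent, partial or complete. Twenty animals each will expose a gross effect. Estimating a fraction near one half within ten percentage points takes about 100.
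5. Apply Fisher's exact test to both the any-alae and complete-alae fractions. Comparing the two single mutant strains tests the reporter. Comparing the unmarked single and double mutants tests your gene.

That last comparison decides your figure. If the unmarked double makes alae as often and as completely as the unmarked single, this phenotype supports no arrow. If suppression persists, you have a genetic interaction, consistent with action downstream or in parallel.

For future crosses, try elt-5::his-24::mCherry, which seems to spare the phenotype. The mlt-10::gfp array also suppresses strongly, although all three are hypodermal. The evidence is limited to alae in one null allele, so run the marked versus unmarked comparison on whichever you choose.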